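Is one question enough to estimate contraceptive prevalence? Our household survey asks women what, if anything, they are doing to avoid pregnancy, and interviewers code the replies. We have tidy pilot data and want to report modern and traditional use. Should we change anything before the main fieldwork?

Yes. Follow that question by describing and asking about every unmentioned method, with every woman, over one reference period. Open questions miss substantial modern use, and prompting can even double implant and injectable reports in some places.

Store both sets of answers and subtract spontaneous from prompted weighted prevalence. Counting only each woman's most effective method, expect modern use to gain more than traditional use. Counting all her methods, modern gains can still rival traditional ones. Report both. Findings differ between research groups, so check the gains in a local pilot.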